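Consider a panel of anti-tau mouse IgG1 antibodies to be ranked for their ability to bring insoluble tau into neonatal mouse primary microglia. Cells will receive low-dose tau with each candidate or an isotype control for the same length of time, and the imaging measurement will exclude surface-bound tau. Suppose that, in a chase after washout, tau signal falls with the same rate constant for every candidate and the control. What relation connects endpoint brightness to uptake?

Begin with the processes that add and remove signal.

1. Let S be the internal tau signal per viable cell. In a simple model, tau enters at a steady rate u and its signal is lost with rate constant k, so dS/dt = u − kS. No surface term is needed, because the measurement excludes that tau.

2. The cells start without tau signal. Integrating to the endpoint T gives S = u × F, where F = (1 − exp(−kT))/k.

3. For a candidate c and the isotype control i, it follows that S(c)/S(i) = [u(c)/u(i)] × [F(c)/F(i)]. A brightness ratio is thus an entry ratio multiplied by a factor that depends on loss.

4. Ordinarily, one image cannot separate those two terms. This matters in neonatal mouse microglia continuously exposed to low-dose insoluble tau, where active mouse IgG1 antibodies lower staining, probably because Fcγ receptor engagement hastens degradation. With loss unmeasured, rewarding brightness can put an antibody that cannot engage the receptors above its active parent. One would then rank by net lowering against the isotype and check the direction with receptor blockade.

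5. In the present case, the chase supplies the missing information. Every condition shares the same k, and T is also the same, so F(c) = F(i).

6. The loss factor cancels, leaving S(c)/S(i) = u(c)/u(i). Differences in brightness now reflect entry. The cancellation holds at any shared endpoint, so the cells need not have reached a steady state.

To apply the result, subtract the background of tau-free wells, express the internal signal per viable cell, and divide each candidate's value by the isotype value from the same cell preparation. If a candidate gives a ratio of two, it brings in tau at about twice the control rate. Report these ratios as relative uptake, and rank the candidates from brightest to dimmest.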